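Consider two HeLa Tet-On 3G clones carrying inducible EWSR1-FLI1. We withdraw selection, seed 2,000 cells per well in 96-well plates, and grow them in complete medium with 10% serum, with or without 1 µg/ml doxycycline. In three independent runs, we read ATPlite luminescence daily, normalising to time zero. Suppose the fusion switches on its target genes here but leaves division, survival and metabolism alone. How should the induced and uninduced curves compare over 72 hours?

If I imagine these curves misleading me despite agreement between both clones and all three runs, the cause must be something they share. Doxycycline is the obvious candidate, because every induced well receives both the drug and the fusion. It can inhibit mitochondrial translation, so it could lower growth or ATP per cell, and I would blame the fusion. But how large would that be? At 1 µg/ml, some mitochondrial changes are possible, while clear growth inhibition generally takes higher concentrations or longer exposure. HeLa cells in ordinary glucose-containing medium also rely heavily on glycolysis. To open a 20% gap over three doublings, the drug would have to slow growth by roughly a tenth from the outset, which is more than I expect here.

I could also be misled if both curves hit a ceiling and agreed for that reason. Starting from 2,000 cells and doubling about daily, I get roughly 16,000 cells at 72 hours, perhaps 30,000 if time zero follows overnight attachment. That is within the assay's usual linear range and at most approaching confluence at the last reading. Crowding might soften the final point, but it would not hide a difference throughout the time course.

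Finally, I wonder whether withdrawing selection could let nonexpressing cells take over. Three or four divisions are far too few for that in stable clones, particularly when expression carries no growth cost, as supposed here.

I therefore expect the induced and uninduced curves to rise together and essentially overlap within each clone, reaching roughly eightfold their starting signal by 72 hours. The two clones may grow at slightly different rates, but switching on target genes without altering division, survival or metabolism should produce no consistent separation with doxycycline.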